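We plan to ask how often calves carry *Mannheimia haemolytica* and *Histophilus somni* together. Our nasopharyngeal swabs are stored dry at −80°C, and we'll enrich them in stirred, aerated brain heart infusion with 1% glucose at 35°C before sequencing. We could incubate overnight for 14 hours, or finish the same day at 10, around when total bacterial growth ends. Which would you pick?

Consider what justifies the shorter option: the behavior of the majority. Whenever the majority sets the deadline, anything with a longer lag is hard to tell from something that will never respond. Frog egg cells given RNA for the channel polycystin-2 seem electrically silent after the customary few days, yet show currents after a week, possibly because the protein reaches the surface slowly.

Your customary wait is the end of bulk growth. *M. haemolytica* is ready by then, having leveled off near 8 hours, but a slower companion could still be below your read cutoff. Calves carrying both would be recorded as carrying one.

Pick the overnight run. *H. somni* can multiply from these swabs without the CO₂ and supplements prescribed for pure cultures, and it happens to peak around 14 hours, when it can give several times the reads available at 10. That timing rests on few animals, so confirm it first. Take 1 mL from known-positive and known-negative enrichments at the start and two-hourly from 8 through at least 16 hours. Run qPCR for each species, graph positives apart from negatives, and harvest where both targets are jointly highest.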